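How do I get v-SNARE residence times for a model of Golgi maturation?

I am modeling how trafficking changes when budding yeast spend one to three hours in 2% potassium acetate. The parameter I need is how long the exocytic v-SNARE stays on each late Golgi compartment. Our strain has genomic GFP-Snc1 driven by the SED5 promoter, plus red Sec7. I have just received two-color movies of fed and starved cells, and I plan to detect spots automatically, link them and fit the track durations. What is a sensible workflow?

In acetate-starved yeast, weakly expressed GFP-Snc1 is diffuse in all but a few percent of cells, whereas its paralog Snc2 stays bright on the remodeled trans-Golgi network (TGN). Your tracker would mostly link noise or follow exceptional cells, and the model could mistake that for very brief residence. You need new movies before fitting anything.

1. Make the reporter GFP-Snc2, with one N-terminal GFP at the native locus under the SED5 promoter. Retain Snc1 as a comparison. Adding more GFP copies to it will not restore trackable spots.
2. Define compartments with an integral protein. Drs2 with three C-terminal mCherry copies is convenient, because Snc2 is dim in red. N-terminally tagged Tlg2 is the alternative. Starvation releases some peripheral Golgi proteins, so until Sec7 is validated, the end of its track might reflect only detachment.
3. Check fed cells for mostly internal Snc2, some labeling at large-bud necks, and around five TGN spots each.
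4. Sample early and late starvation separately. Drs2 condenses into one to three larger foci that become fewer with time, so check your detection settings at each stage.
5. Calculate the share of cells with foci in each channel, and then measure overlap. The link between Snc2 and Drs2 is inferred through Tlg2, so establish it directly in your movies.
6. Capture the whole cell depth about every ten seconds. For each tracked compartment, subtract the time Snc2 appears from the time it disappears. Treat tracks cut short by the movie as lower bounds, and analyze small Snc2-only structures separately. Keep the same marker throughout, since Tlg2 arrives and departs ahead of Drs2.

Describe the parameter as the duration of Snc2 labeling, because it says nothing about whether Snc1 is active. The promoter only approximates native levels, and this behavior is known from one background and medium, so verify the paralog difference in your cells.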